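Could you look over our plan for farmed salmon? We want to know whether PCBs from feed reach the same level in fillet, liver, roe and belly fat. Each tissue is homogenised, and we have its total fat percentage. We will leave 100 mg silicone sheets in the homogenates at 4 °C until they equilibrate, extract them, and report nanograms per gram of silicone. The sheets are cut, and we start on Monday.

Add two weighings. Silicone absorbs a little lipid, whose PCBs end up in your extract and raise the result. Uptake can differ twofold or more between tissues, and your fat percentages won't predict it. A lean tissue may load a sheet more than a richer one.

Record each clean, dry sheet's mass, m, on a microbalance. Use enough homogenate to keep PCB depletion under 5%. After exposure, wipe the sheet, rinse it briefly with water, dry it and reweigh it before extraction. The increase divided by m is f.

Then calculate C = A / [m(1 + Kf)] for that sheet, where A is the blank-corrected PCB amount and K is the lipid/silicone partition coefficient. Use congener-specific values, or roughly 23 if none exist. Multiply C by K for a lipid-based concentration.

Ignoring a 1% gain leaves a result nearly a quarter too high. Evidence on tissue differences is limited and comes from marine mammals, so establish the salmon gains yourself with replicates and blanks. Compare tissues within each fish, both corrected and uncorrected.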